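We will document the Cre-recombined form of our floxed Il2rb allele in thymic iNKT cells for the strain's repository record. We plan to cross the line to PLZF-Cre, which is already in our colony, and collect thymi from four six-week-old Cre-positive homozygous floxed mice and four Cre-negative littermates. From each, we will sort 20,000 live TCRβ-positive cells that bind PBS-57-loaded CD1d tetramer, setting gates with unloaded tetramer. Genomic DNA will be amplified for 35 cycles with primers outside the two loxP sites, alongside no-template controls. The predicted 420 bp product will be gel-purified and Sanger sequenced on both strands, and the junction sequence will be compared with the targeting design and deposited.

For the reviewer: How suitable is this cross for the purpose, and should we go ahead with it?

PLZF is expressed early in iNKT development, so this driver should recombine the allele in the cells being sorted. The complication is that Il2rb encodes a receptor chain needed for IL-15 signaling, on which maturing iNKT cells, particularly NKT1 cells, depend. That need not mean the cells will be lost, because deletion can lag behind the driver's expression and existing receptor can linger. Such a delay would be a real concern if these mice were meant to show what happens to iNKT cells without the protein. Here the only readout is a DNA junction, so the question is simply whether some of the sorted cells will carry it.

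Most thymic iNKT cells at six weeks have already passed through the stage of highest PLZF expression, giving Cre an opportunity to act. If only one cell in twenty had recombined a single allele, each sort would still provide a thousand templates, plenty for 35 cycles. The short deleted product should amplify more readily than the intact allele and separate from it on the gel. Reads on both strands from four mice will protect against a miscalled base, and the planned negative controls cover contamination.

Even late, partial deletion would serve this purpose. I would go ahead with PLZF-Cre as planned.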